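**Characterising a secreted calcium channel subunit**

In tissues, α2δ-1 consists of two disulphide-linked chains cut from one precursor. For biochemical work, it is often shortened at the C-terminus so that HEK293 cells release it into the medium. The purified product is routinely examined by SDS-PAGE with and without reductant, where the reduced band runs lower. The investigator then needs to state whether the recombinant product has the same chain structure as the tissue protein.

Band positions cannot answer this question. The secreted protein may appear some 20 kDa smaller after reduction, just as though δ had left, while remaining predominantly a single polypeptide.

Establish instead whether the reduced species keeps its C-terminus and its mass. Immunoblot both samples for δ or a C-terminal tag, and weigh both by mass spectrometry. Complete reduction strips processed molecules of that epitope and approximately 11 kDa plus carbohydrate. Unprocessed molecules retain both. Until these checks agree, report the apparent sizes and describe the product as probably mostly uncleaved.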